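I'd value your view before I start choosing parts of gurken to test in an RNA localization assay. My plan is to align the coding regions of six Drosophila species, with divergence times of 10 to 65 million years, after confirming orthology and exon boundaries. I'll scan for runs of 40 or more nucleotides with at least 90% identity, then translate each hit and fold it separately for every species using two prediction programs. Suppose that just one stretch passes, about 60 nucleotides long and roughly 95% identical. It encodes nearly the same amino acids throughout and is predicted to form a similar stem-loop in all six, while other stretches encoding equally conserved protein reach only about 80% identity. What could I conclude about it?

A gurken transcript is read by ribosomes, but it also folds and binds proteins on its way through the oocyte. Translation tolerates most synonymous changes, whereas a recognition element may not, and your stretch has about three differences per 60 nucleotides where you would expect twelve.

Could shared codon preferences explain that? They would have to suppress roughly three quarters of the expected changes here while sparing equally conserved protein segments in the same message, translated by the same tRNA pool. That is unlikely. Unusual richness in methionine and tryptophan, which have no synonyms, could contribute, but your translation will reveal that immediately.

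The folding deserves less weight, since nearly identical sequences tend to give similar predictions, and ribosomes would temporarily melt the stem in a living cell. Substitutions that preserve pairing would strengthen the case, although you will have few to examine.

You could conclude that this stretch is probably under selection at the RNA level, beyond its protein coding role, plausibly as a stem-loop. That makes it your best first candidate, though its job could be translational control or stability as well as localization. Test it alone, delete it from the transcript, and compare synonymous stem-disrupting mutations with compensatory ones.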